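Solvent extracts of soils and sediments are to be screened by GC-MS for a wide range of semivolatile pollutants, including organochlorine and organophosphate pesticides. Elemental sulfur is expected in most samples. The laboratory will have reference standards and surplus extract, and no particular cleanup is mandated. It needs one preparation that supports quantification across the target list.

Granular copper will be the first candidate. Excluding it over EPA's warning about powder would be premature: in clean solvent, this procedure retains roughly 80–90% of heptachlor, malathion, ethion and diazinon. Tetrabutylammonium sulfite gives similar typical semivolatile recovery, but more compounds fare badly.

Copper of 10–40 mesh and at least 99.9% purity will be activated with concentrated hydrochloric acid, then washed three times each with ultrapure water, methanol and dichloromethane. Portions of about half a teaspoon will be added until new granules keep their color. Samples will be refrigerated overnight and topped up if discoloration continues.

Those recoveries cannot be assumed for real extracts, trace concentrations or other flagged pesticides. Sulfur-bearing extract will therefore be spiked in triplicate at working levels before cleanup, alongside a treated blank and an unspiked aliquot. Recovery will be the background-subtracted amount divided by the spike, with calibration allowing for matrix enhancement.

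Copper will be accepted if recoveries are adequate and the sulfur peak (m/z 64 and 256) is absent. Otherwise, sulfite will be tested on a fresh aliquot, and the better method chosen on both median and worst recoveries.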